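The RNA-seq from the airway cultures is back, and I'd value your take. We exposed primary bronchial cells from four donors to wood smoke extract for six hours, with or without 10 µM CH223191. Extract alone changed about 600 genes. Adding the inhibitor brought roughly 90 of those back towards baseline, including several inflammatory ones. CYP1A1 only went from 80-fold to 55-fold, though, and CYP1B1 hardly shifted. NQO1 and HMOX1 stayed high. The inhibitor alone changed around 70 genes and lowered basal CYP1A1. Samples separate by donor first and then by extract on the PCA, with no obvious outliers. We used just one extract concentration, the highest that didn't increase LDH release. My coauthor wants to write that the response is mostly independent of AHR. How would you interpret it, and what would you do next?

I wouldn't write that yet, because your best bet is that AHR was only partly blocked. CYP1A1 is still induced 55-fold and CYP1B1 barely moved, so other genes that resisted the inhibitor could still depend on AHR. Your high extract dose may outcompete CH223191, which can also block some agonists poorly, including some PAHs. That selectivity varies between systems, so it needs checking in your cells. Lower basal CYP1A1 suggests the inhibitor itself is active.

Your coauthor may still be partly right. NQO1 and HMOX1 fit an NRF2 response to oxidative stress. For now, I'd write that "CH223191 attenuated a subset of responses, but persistent CYP1A1 and CYP1B1 induction indicated incomplete AHR inhibition."

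First, reanalyse with donor as a blocking factor and an extract by inhibitor interaction. This tests whether the 90 genes respond differently to smoke or simply shift with inhibitor alone.

Next, run qPCR in two donors using your current extract concentration and threefold, tenfold and thirtyfold dilutions. Compare vehicle, 10 µM CH223191 and a second antagonist, such as 1 µM BAY 2416964, with an hour's pretreatment. Include 10 nM FICZ with and without antagonists, and measure CYP1A1, CYP1B1, HMOX1 and several rescued inflammatory genes. Better blockade with dilution suggests competition. Weak blockade throughout, while FICZ is inhibited, suggests ligand selectivity.

Look for a condition where CYP1A1 induction falls by at least 90% while the wider response remains measurable, then sequence all four donors there. If neither antagonist achieves that, use CRISPR to knock out AHR in the basal cells, which is also the strongest test of independence.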